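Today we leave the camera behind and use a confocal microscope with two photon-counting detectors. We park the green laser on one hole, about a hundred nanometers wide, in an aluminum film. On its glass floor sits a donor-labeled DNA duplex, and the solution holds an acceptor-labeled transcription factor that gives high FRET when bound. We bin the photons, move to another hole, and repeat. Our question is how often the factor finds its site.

Real binding dims the donor, whereas protein stuck to the hole only brightens the acceptor. These holes are zero-mode waveguides, and that stray light appears even with donor-only excitation, so a FRET efficiency cutoff reports false arrivals.

Instead, multiply each bin's acceptor count by the squared donor change: A × (D − D0)². Your D0 is that molecule's median unbound donor level. Leave out donor blinks and bleaching. Because holes differ in brightness, draw one threshold per trace, between baseline and clear events, and call everything above it bound. Evidence for this approach is limited, so verify that nonbinding DNA stays essentially eventless with protein present.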